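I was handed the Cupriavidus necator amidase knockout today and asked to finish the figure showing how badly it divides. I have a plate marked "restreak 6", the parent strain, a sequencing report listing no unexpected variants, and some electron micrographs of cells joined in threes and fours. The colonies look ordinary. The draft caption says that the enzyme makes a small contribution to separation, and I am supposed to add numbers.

What would my numbers describe? This strain has had at least six rounds of growth without the enzyme. Amidase mutants can become far healthier over about that interval, even when sequencing finds nothing to explain it. The report therefore cannot tell me how sick the first colonies were. I only know of qualitative evidence from one other species, so I can't assume it happened here or calculate backwards.

I need early material. I'll search the freezer for stocks made at isolation, and failing that I'll rebuild several independent knockouts. I must keep the miserable, sticky little colonies I would normally skip. Each gets frozen immediately, with a passage count that includes construction. I'll record growth, texture and morphology right then, from plates, in case they won't grow in broth.

Next I'll take them and the parent through six restreaks, or more if the notebook reveals extra transfers, freezing as I go. Then I can put beginning and end side by side after the briefest workable revival.

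Those micrographs bother me too. Long chains could have tangled and been left out during preparation. I'll use barely handled wet mounts and plot all the lengths, with clumps included. Threes and fours might appear at every stage, so I'm watching whether the long tail vanishes. Growth, texture, chaining and swimming each get their own column, since a lasting defect in one cannot vouch for the rest.

I still want early and late sequences to look for mutations, plus complementation to confirm the cause. Neither replaces the comparison.

If the lines improve, the figure shows both states with passage numbers and leads with the earliest. If they match, I can use the inherited strain for those traits. Either way, probing adaptation in the very first colony would take something like inducible depletion.

For now I'm replacing "small contribution" with "passaged strain, no secondary mutations detected; the initial defect may have been larger."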